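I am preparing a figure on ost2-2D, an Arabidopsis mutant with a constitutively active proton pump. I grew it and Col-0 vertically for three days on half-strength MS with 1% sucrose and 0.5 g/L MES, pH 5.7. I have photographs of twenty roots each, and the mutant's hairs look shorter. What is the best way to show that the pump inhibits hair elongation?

The usual choice is a t-test on seedling means, but it cannot distinguish inhibition by the pump from inhibition by acid building up in the agar. Your MES is only about 2.5 mM, which activated roots can overwhelm. With stronger buffering, their hairs may well outgrow those of Col-0.

Repeat the experiment with both genotypes on your current medium and on 10 mM MES, sown together. For a litre of the latter, use 2.165 g MES-free MS salts, 10 g sucrose and 1.95 g anhydrous MES. Adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave. Consider equalising potassium between media, because activated lines are sensitive to the extra that KOH supplies.

Photograph all four groups on day three and measure several hundred hairs in each. Using seedlings or plates as replicates, test the genotype-by-buffer interaction. If the mutant catches up or overtakes at 10 mM, your original deficit points to medium acidification. Also grow Col-0 from pH 5.7 down to 5.0 to show what acidity does alone.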